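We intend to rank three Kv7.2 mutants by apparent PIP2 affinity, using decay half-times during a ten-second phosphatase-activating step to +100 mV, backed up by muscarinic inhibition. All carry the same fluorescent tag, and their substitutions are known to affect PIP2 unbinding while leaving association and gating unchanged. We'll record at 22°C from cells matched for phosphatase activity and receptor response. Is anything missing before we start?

Uneven depletion between cells is the usual objection, and your matching deals with it. A subtler issue is that both assays infer an equilibrium property from a response to removal, so they could err together if speed and strength of binding came apart.

That may explain why some Kv7 mutants resist both treatments despite needing more PIP2, as their low basal currents and rescue by the kinase PIP5K indicate. But such a reversal needs something besides unbinding to change, such as exchange slowing in both directions.

Your substitutions alter only unbinding. The dissociation constant is the unbinding rate constant divided by the association rate constant, so with the latter fixed, slower release does mean tighter binding. Run the experiment as written, and rank the mutant with the longest decay half-time highest in apparent affinity.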